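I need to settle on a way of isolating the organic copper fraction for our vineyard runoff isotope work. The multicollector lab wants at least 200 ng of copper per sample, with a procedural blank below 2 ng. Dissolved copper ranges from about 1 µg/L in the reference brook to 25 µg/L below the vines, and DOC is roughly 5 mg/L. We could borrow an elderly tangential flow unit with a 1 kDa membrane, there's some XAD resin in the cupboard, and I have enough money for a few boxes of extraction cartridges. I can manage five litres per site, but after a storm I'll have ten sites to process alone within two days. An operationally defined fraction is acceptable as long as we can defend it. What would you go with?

I'd buy 1 g PPL cartridges and load at pH 2. Acid releases some copper from its ligands, but in fresh water so much more organic matter is retained that copper yield can roughly double. You can run ten in parallel. Five litres of brook water contains about 5,000 ng of copper, but plan on recovering only about a tenth. The 2 ng blank will also be a hard target.

1. Before the storm, run three full procedural blanks and a trial brook sample at both pH 2 and natural pH. Use acid-cleaned plastics, PFA vials and ultrapure acids, and test the methanol separately, as it may need distilling.
2. Clean cartridges with methanol and 0.1 M hydrochloric acid. Condition with 10 mL each of methanol and 0.01 M hydrochloric acid.
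3. Filter samples through cleaned 0.45 µm capsules on collection day. Record pH and keep aliquots for DOC, dissolved copper and its isotopes. Acidify the rest to pH 2 with hydrochloric acid.
4. Load two litres at about 10 mL/min, which takes under four hours. That needs 10% recovery at the brook, which is marginal, so use two cartridges and four litres there, with a matching blank. Keep the volume per cartridge constant so that sites are comparable.
5. Rinse with 20 mL of 0.01 M hydrochloric acid, dry and elute with 10 to 15 mL of methanol. The eluates can wait in the freezer.
6. Evaporate completely before adding nitric acid, digest with nitric acid and peroxide, and purify by anion exchange. Check for essentially complete copper recovery here, because the column fractionates isotopes.

Call the result copper retained by PPL at pH 2. To defend it, run an inorganic copper control without organic matter, check breakthrough with a second cartridge, and show on a few samples that extract and flow-through balance the original water in both amount and isotopic composition. Acid may redistribute copper and shift the extract's isotope ratio, so compare a few copper-rich samples at natural pH too.

Ultrafiltration is better if you specifically want colloidal copper, but it includes mineral colloids, and cleaning between ten samples would overwhelm your schedule. XAD suits comparison with older humic studies, but needs lengthy cleaning. If PPL blanks stay high, try HLB cartridges first.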